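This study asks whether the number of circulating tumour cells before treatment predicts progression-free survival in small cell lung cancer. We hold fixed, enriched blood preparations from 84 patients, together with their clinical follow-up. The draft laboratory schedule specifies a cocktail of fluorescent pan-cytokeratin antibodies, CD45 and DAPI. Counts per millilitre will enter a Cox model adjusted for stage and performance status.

A hazard ratio based on the draft stain could treat patients with many faint cells as having almost none. Small cell tumours can be low in cytokeratin, and direct conjugates may then overlook roughly nine cells in ten, whatever their isoform coverage.

Counts will therefore come from indirect staining. Permeabilised, Fc-blocked preparations will receive unlabelled CK3-6H5, AE1 and AE3 (initially 5 µg/mL, 30 minutes). Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL, 20 minutes) will follow, together with DAPI and CD45-PE clone 5B1. Each incubation will end with three washes. Several secondaries bind each primary, raising brightness, while the IgG2a CD45 antibody escapes labelling.

Before patient material is used, we will lock thresholds against a dim lung line, unspiked blood and a no-primary control. Replicate spikes of about 10, 100 and 1,000 cells will establish linearity and percentage recovery (100 × detected / spiked).

Only then will nucleated, cytokeratin-positive, CD45-negative counts enter the model. We will report that recovery in patients is uncertain and that cytokeratin-negative cells go uncounted.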